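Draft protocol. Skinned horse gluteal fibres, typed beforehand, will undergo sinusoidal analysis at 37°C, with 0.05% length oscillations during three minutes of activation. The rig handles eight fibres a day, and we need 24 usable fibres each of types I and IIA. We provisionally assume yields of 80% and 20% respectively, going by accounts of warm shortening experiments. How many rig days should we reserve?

Comments. The arithmetic gives 150 fibres, or nineteen days, but its largest term is a loss rate imported from a different kind of test. Attrition reflects what is done to a sample as well as what the sample is, so it transfers badly between methods.

Shortening experiments move a fibre a long way, and yours scarcely move it. The 20% yield may therefore be much too low, tying up weeks of rig time or persuading you to abandon 37°C.

Human IIA fibres are also reputed to fail when warm. Yet with fixed ends, a cool first activation and tiny oscillations, about 95% remain usable through three minutes at 37°C, much like type I. Attachment and movement probably explain the difference. If horse fibres match that, even a 12% allowance needs only 28 per type, or seven days. That remains to be checked, so book in stages.

1. Reserve three pilot days, for twelve fibres of each type.
2. Fix both ends with glutaraldehyde, and put fresh T-clips on the fixed regions.
3. Activate once at 15°C, relax, reset sarcomere length, and warm over 1–2 minutes.
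4. Run the 0.05% sweeps, excluding poor fits and tension losses over 10%. Log preparation breakages separately.
5. If exclusions clearly exceed 12%, review fixation and handling. Book the remaining days from your own yields, updating as you go.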